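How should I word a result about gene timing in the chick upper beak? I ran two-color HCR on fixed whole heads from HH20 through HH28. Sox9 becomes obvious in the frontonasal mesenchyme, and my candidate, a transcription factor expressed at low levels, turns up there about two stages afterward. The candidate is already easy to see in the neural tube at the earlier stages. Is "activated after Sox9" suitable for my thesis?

For now, you can only write "detected later in whole mounts." A scarce transcript can go unseen in compact facial mesenchyme that was fixed and stained intact, allowing a more abundant one to appear first. Neural tube staining does not establish sensitivity in the beak, and a beak that stays dark with additional probe would settle nothing.

To support an order, repeat both genes on fresh-frozen material. Stage the embryos, freeze their unfixed heads in OCT, and collect consecutive 12–20 µm sections across the prominence. Fix the slides for about 15 minutes in cold 4% paraformaldehyde, take them through graded ethanol, rinse, and perform HCR with your candidate in the cleanest channel.

Count a stage as positive when neighboring sections from several embryos exceed no-probe controls at identical confocal settings. Keep stepping earlier until the sections turn negative. Should both genes first show at one stage, say that their order is unresolved.

This caution rests on limited mouse evidence, so your own sections must tell you whether chick whole mounts lag, and by how much.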